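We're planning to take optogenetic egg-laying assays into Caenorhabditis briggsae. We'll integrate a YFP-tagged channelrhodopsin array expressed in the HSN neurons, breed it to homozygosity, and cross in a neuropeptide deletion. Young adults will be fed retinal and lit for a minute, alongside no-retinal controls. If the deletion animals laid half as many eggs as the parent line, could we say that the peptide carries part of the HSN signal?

Not from that alone. Your reference is an engineered line whose normality in the relevant cells is assumed. Backgrounds chosen for one useful property can have others that obstruct the process being studied. E. coli K-12 looks like a clean host for attaching foreign sugar chains to proteins, yet remnants of its own surface-sugar pathway can make a sound foreign pathway perform badly.

Your array could likewise depress the output. If it injured neurons more readily in the deletion strain, you would overestimate the peptide's role in transmission. Withholding retinal wouldn't reveal this.

There is a close precedent in C. elegans, where homozygous *wzIs30*, an HSN channelrhodopsin transgene, disrupts those neurons' development in some animals while heterozygotes look normal. The mechanism is unknown, so for your array this is only a suspicion. Compare HSN morphology and baseline egg retention with one and two copies, in both genotypes. Obtain the heterozygotes by mating homozygous males to otherwise identical hermaphrodites without the array and picking fluorescent daughters. If two copies do harm, assay heterozygotes, and attribute a deficit to signaling only if the mutant's HSNs look normal.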